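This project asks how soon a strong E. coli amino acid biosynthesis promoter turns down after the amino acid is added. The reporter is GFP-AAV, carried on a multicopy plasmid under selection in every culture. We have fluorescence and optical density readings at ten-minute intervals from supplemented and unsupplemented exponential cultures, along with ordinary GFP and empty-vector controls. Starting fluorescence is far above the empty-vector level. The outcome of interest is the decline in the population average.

Keep the AAV reporter and analyze the time courses as usual. The choice of degradation tag needs rethinking when a reporter moves from a plasmid to a single chromosomal copy. There, AAV can erase even a strong promoter's signal, and the slower ASV tag is the better start, especially on tag-sensitive mNeonGreen. Our GFP remains on a multicopy plasmid and has ample signal, so rebuilding is unnecessary.

We will subtract medium blanks, divide fluorescence by optical density, and subtract the corresponding empty-vector value. We will then divide supplemented by unsupplemented values at each time and report when that ratio halves, with its spread across biological replicates. The ordinary GFP control will show how much fading growth dilution alone produces.

Tag performance is not consistent across laboratories, so we will check turnover in our own strain. After arresting translation with antibiotics to which it is sensitive, we will read every ten minutes for three hours and find when the tagged-to-untagged ratio halves. We will report that half-life alongside the response time, since fluorescence lags transcription.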